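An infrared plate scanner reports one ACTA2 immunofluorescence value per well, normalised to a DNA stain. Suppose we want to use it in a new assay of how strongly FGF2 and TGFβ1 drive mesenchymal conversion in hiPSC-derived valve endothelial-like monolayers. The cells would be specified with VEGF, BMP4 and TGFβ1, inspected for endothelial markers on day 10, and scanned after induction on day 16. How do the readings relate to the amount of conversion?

Most people would subtract the control reading from the induced reading and call that the conversion. To see what this assumes, approximate the signal as S = a + bf, where f is the mesenchymal fraction, a is the endothelial baseline and b is the extra signal on full conversion. Then:

S(induced) − S(control) = b[f(induced, day 16) − f(control, day 16)].

The day-10 fraction appears nowhere, so an early inspection cannot secure the baseline. Three-factor monolayers can look endothelial on day 10 and become mesenchymal by day 16 uninduced. The difference then shrinks towards zero despite extensive conversion.

The missing comparison is:

Drift = S(control, day 16) − S(day 10).

Because labs get different results, measure this on identically stained and scanned sister wells, including PECAM1 and NFATC1. Falling endothelial signals with rising ACTA2 reveal drift whatever its cause. An established recipe whose markers hold needs no change.

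For this new assay, keep the control fraction low by preparing progenitors in E6 with Wnt3a/BMP4 and then FGF2/BMP4. Specify from day 4 with 100 ng/mL VEGF alone in E6, and maintain controls in it. Expect largely endothelial controls, and use the subtraction for batches whose day-16 markers bear that out.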